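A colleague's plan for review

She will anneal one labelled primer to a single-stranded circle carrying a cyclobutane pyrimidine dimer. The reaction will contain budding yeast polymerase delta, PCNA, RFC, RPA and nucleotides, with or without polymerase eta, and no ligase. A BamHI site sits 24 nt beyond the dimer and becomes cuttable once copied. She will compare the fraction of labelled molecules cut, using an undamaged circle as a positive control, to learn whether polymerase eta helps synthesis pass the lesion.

The plan is sound. Yeast proteins, no ligase and a BamHI site just past a dimer do recall a real problem. When a complete fork copies double-stranded DNA under those conditions, some lagging-strand daughters survive the digest. They mix with gapped leading-strand daughters, so the survivors have to be identified by their nascent strands.

Here, however, the template is a single strand with one primer, and the reaction contains no primase. There is no fork, no Okazaki fragment and no second daughter. Whatever protects lagging-strand daughters in the full system, those molecules cannot form in this tube. A cut labelled molecule is one whose primer was extended past the dimer and through the site.

She should use the undamaged circle to confirm efficient extension and cutting, as she intends, and divide cut signal by total labelled signal in each lane. The difference with and without polymerase eta answers her question. A second gel dimension or extra enzymes would add nothing she needs, so I recommend running the experiment as written.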